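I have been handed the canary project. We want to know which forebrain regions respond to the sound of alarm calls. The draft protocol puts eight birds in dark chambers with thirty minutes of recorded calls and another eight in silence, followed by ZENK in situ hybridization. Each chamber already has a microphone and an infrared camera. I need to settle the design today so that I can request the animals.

I should admit only measurably still birds to the main comparison and request enough to replace the rest. Calls may provoke hopping even in darkness, and hopping induces ZENK around the song nuclei, which I would misread as hearing. I will count movements blind to treatment, set a cutoff from resting controls before seeing sections, and retain awake, silent birds below it in both groups. If a fraction p qualifies, I need 8/p birds, or sixteen for playback if half move. That fraction is a thinly supported guess borrowed from zebra finches, so I will film a pilot first.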